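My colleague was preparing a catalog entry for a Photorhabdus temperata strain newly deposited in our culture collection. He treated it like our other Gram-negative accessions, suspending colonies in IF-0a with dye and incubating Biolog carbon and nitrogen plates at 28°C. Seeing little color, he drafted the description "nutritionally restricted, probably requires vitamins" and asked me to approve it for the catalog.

A pale well can reflect the inoculating fluid as much as the substrate. IF-0a is reported to hinder both growth and respiration in Photorhabdus, and the strains tested could not draw on inorganic nitrogen. His plates therefore cannot support the description, and adding vitamins would leave any inhibition in place.

I would ask him to prepare ammonium-free M9 at pH 6.8, containing 12.5 mM disodium phosphate, 22 mM monopotassium phosphate, 8.5 mM sodium chloride, 2 mM magnesium sulfate and 0.1 mM calcium chloride, plus 1× Dye Mix A.

The evidence covers only P. luminescens and P. asymbiotica, so he should check this accession first. He should run the M9 beside IF-0a with equal dye and cell density, giving both mannose and Casamino Acids. Fainter color in IF-0a would point to the fluid.

He can then repeat the panels in M9, adding 0.05% Casamino Acids for carbon tests and 20 mM mannose alone for nitrogen tests. The catalog entry should wait for those curves.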